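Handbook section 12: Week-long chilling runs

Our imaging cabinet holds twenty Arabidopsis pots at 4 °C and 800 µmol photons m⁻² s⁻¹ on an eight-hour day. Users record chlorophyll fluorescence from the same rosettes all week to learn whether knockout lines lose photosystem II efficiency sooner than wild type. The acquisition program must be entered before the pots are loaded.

1. Schedule daytime measurements 60 minutes apart. Saturating pulses contribute few photons, yet more frequent use can inhibit chilled plants and imitate cold damage.
2. Limit daytime dark relaxation to about two minutes, because longer interruptions can also cause stress.
3. Keep equally chilled and illuminated controls measured only before dawn, since the hourly rule rests on slight evidence. Compare Fv/Fm daily and ΦPSII at the end, and measure less often if the pulsed plants trail.
4. Shorten the interval only after a full-length pilot with your pulse settings shows no harm, as injury may build over days.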